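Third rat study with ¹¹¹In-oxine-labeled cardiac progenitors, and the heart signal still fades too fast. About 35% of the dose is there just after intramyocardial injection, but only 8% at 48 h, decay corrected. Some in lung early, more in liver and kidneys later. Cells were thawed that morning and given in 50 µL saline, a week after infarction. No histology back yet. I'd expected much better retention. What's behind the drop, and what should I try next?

Most of the drop is probably cell death followed by clearance of the released indium, with some washout and label leakage on top. Your numbers are typical for cells injected in saline, unfortunately. Early lung activity fits intact cells escaping through the cardiac veins, while later liver and kidney activity fits debris and released label.

My first change would be to give the cells 24 to 48 hours of recovery in culture, since freshly thawed cells tolerate labeling and ischemic tissue poorly. Inject into the viable border zone, within an hour of labeling. Next, tackle the mechanical loss, as about two thirds of the dose is gone at the outset. Split it into three 10 to 15 µL injections through a 30G needle at a shallow angle, inject slowly, and wait 20 to 30 seconds before withdrawing. Fibrin glue over the punctures limits backflow.

The label itself may also be responsible, because indium both leaks from living cells and damages them. Before using more rats, culture labeled and unlabeled cells, both fresh from thaw and recovered, and measure live cell number and pellet versus supernatant activity at 4, 24 and 48 hours. Poor survival in both freshly thawed groups implicates the thaw. Death only after labeling means you should lower the activity per cell and check oxine exposure. Healthy cells with hot supernatant mean the scans underestimate retention. Your heart keeps about 23% of its initial signal, so a similar figure in a healthy dish would make efflux the main explanation.

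If the cells hold up in vitro, compare recovered cells in saline against the same cells in a fibrin or hyaluronan hydrogel, with spheroids as the fallback. Add luciferase imaging or donor-specific qPCR at baseline and 48 hours, because indium can't tell you what is alive. On the pending histology, ask for a donor marker with TUNEL and CD68, as some of that remaining 8% may be in macrophages.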